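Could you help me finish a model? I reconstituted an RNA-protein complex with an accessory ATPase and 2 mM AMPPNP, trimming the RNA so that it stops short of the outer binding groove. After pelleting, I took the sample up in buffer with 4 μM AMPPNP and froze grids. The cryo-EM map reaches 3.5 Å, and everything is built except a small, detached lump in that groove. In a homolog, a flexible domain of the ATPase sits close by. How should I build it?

Most people would superpose the homolog and assign the lump to its flexible domain, dismissing AMPPNP as too dilute. That risks turning a preparation artifact into a functional contact. Trimming the RNA exposed a groove suited to bases and phosphates, and you then supplied a nucleotide at 2 mM. Test that nucleotide first.

1. Write down every reagent at its peak concentration. Estimate what reached the grid as C = C_buffer + f × C_assembly, with f the fraction of the final volume carried over. A hypothetical 2% gives you 44 μM instead of 4 μM. Do not dismiss this using C/(C + Kd), which requires equilibrium and a known affinity.

2. Mark the surfaces that full-length RNA would cover, and confirm that the lump lies on one.

3. Size it against a well-resolved nucleotide in your map. AMPPNP is about 0.5 kDa, whereas 70 residues come to about 8 kDa and should show helices or strands. If it proves that large, or joins a chain, try protein or RNA first.

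4. Otherwise, fit AMPPNP, even if the ATPase site is full. Look for a flat, stacked base and phosphates beside lysine, arginine or magnesium. Then try your other additives and ions, refining each against one half-map and scoring it against the second.

5. Align the two ATPases before borrowing the domain. Similar cores can carry very different extensions.

6. Filter related maps to a common resolution. The lump should require both added nucleotide and an open groove. A preparation that omits or replaces AMPPNP is the direct test, and it is worthwhile because the evidence for this kind of retention is slight.

7. If the fit survives, describe the density as consistent with AMPPNP and probably introduced during reconstitution at 2 mM. Attach no mechanism to it. If no candidate is convincing, leave it unbuilt.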